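A protein fragment can dislodge the scaffold AKAP9 from the Golgi of a rat sensory neuron within a day. Leave it there for several days, though, and neurons start dying, possibly because it builds up. They grow no axons, so you overestimate the block to regrowth. Any tool used beyond what cells tolerate can add damage to your result. Now consider this plan.

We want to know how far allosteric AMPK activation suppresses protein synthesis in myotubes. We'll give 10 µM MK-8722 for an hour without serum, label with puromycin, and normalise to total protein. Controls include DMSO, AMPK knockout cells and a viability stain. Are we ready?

With the fragment the excess was time, and here it is concentration. At 10 µM this drug impairs mitochondria, and the resulting energy stress can activate AMPK through AMP. Like the missing axons, the extra suppression would be booked to our chosen mechanism. But notice a difference: counting dead cells won't help, because these myotubes survive. Nor will the knockout, which removes both routes to AMPK signalling.

So we aren't ready. To isolate the allosteric effect, we need the lowest dose that does the job. Run 0.1 to 10 µM for that same hour, with phenformin to show what stress looks like. Look for strong phosphorylation of ACC and raptor, which you should expect by about 1 µM, and stay below the doses where AMPK's Thr172 phosphorylation starts its warning climb.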